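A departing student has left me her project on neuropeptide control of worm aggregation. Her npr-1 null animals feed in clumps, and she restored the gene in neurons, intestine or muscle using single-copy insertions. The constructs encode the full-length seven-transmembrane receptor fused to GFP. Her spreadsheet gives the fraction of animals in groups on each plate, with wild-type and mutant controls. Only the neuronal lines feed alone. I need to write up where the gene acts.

A rescue experiment controls where a protein is made, which locates its action only if the protein stays there. Proprotein convertases pass through the secretory pathway and can sometimes rescue from tissues with no detectable substrate. That evidence is thin, and other phenotypes show strictly local rescue, so it needs checking in each assay.

For such an enzyme, I would expose the phenotype by removing a redundant ligand, map enzyme and substrates separately, and measure rescue from substrate-producing, other native and non-native tissues. I would check the promoters with a cell-bound protein, test substrate dependence and cleavage, and establish the normal source by tissue-specific removal and single-copy rescue.

Her constructs, however, encode an intact membrane receptor. Its ligands travel, but NPR-1 signals in the cell that makes it. There is no released enzyme to chase, so the ordinary analysis will do.

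1. I will look at the GFP to confirm that each line expresses in the intended tissue, including the lines that failed to rescue.

2. I will confirm that the strains were scored at matching ages, densities and food conditions, and treat plates as the replicates.

3. I will calculate fractional rescue as (M − T)/(M − B). Here M is the fraction aggregating in the null, T is that in the transgenic line, and B is that in wild type. Zero means no rescue, and one means complete rescue.

4. I will plot every line with its uncertainty and check that the pattern holds across scoring days.

If those routine checks pass, I will write that NPR-1 acts in neurons to suppress aggregation, and that neuronal expression is sufficient. This conclusion needs no substrate deletions or cleavage blots, so I can start on the figure today.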